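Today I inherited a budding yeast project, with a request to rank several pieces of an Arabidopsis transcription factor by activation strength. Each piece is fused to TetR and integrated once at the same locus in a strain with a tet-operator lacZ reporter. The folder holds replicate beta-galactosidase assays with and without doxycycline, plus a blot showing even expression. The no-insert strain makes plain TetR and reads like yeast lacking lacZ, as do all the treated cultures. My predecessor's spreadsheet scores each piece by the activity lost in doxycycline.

Before I reuse the spreadsheet, I want to be clear about what its score contains. Doxycycline pulls the DNA-binding protein off the promoter along with the plant piece. If plain TetR could switch on lacZ, every score would include that activity, and a useless piece might pass as an activator. This can happen with tet reporters in *Plasmodium berghei*, where a domain only earns credit for exceeding a matched TetR-only line.

Does it happen in these yeast? The no-insert strain says it does not. It expresses TetR from the same construct, and its enzyme activity is at assay background. The treated cultures sit there too, so subtracting either gives me the same answer.

I will keep the existing method. I will normalize activity to culture density and reaction time, confirm that the readings are in the linear range, and subtract treated from untreated for each independent culture. Then I will rank the mean differences, leaving pieces tied where the data cannot separate them. My summary will describe activation in yeast, since I have no measurements in plants.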